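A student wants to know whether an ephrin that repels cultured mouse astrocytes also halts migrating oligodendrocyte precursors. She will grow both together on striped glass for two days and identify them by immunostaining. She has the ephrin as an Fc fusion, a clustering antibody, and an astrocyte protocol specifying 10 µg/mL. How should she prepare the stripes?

Notice that her only guide to stimulus strength comes from another responder. Thresholds vary, and a stimulus that never reaches one yields the same blank as a true inability to respond. Filaments that make a rat lift its paw, for instance, can be too soft to make it withdraw its chin while it feeds, although stiffer ones succeed.

If she copies the astrocyte protocol, the precursors might cross the stripes freely and be misclassified as blind to the ephrin. Whether they need more is unknown, but there is a precedent. Mouse striatal neurons look indifferent to EphB1-Fc at 10 µg/mL, a dose that repels interneurons, and collect on it at 50.

She should therefore test for stopping at about five times the repulsion dose, running 10 and 50 µg/mL together. The EphB1 recipes use 30 and 80 µg/mL antibody respectively, which are reasonable starting points. She should match an Fc-only control to each, count the cell types separately, and choose a dose that reveals any precursor preference while controls remain even.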